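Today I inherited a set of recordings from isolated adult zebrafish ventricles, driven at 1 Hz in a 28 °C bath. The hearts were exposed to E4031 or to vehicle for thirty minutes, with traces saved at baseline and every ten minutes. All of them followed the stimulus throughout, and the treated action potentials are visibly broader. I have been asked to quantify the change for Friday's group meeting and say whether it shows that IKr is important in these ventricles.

Before naming a current from a drug response, I want to know that the drug hits the fish version of the channel. That assumption fails for the mammalian IKs blocker JNJ303, which hardly touches zebrafish Kv7.1/KCNE1 but still broadens the action potential. Had that been in the bath, duration alone would identify nothing, and I would be checking late repolarization and whether the effect grew with IKr already blocked.

These hearts received E4031, though. It is an established blocker of zebrafish IKr as well as mammalian IKr, so that mismatch is absent and I can do the standard analysis.

I'll average about ten beats per time point, measure the duration at 80% repolarization, and subtract each heart's baseline. Then I'll compare those changes with the vehicle changes at the same times to account for drift, treating each heart as one replicate. If the prolongation clearly exceeds vehicle, my slide will give its size and uncertainty and say that IKr is important for repolarization at this rate and temperature. No further experiment is needed.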